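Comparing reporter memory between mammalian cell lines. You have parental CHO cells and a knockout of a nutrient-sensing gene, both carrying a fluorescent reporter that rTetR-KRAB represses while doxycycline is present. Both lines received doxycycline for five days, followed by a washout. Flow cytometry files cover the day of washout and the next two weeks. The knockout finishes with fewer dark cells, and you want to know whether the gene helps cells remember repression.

Overlay the washout-day distributions first, setting the off gate with reporter-free cells. If they match, calculate retention as final off fraction divided by initial off fraction, comparing by doublings too. If the knockout starts brighter, report defective initial silencing and leave memory unresolved, because division cannot make different starting chromatin equivalent. In fission yeast, limited evidence shows that reduced glucose signaling weakens tethered silencing before release, even though it lowers the anti-silencing factor Epe1 and increases spreading at a native boundary. Whether your knockout starts weaker is something only its own baseline can show.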